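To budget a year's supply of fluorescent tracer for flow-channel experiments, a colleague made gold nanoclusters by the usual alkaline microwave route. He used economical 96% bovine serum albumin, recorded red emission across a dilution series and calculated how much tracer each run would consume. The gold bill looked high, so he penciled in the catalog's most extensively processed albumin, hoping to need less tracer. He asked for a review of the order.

The quantities should wait until the template is settled, because consumption depends on brightness. His most valuable change is moving from 96% to at least 98% purity, which can improve quantum yield by a third or more. Further processing is a separate matter. If it includes defatting, he will be paying to remove fatty acids that make the clusters slightly brighter. The simple order is therefore ≥98%, non-defatted albumin.

If one extra pipetting step is acceptable, the brightest option is ≥98% defatted protein replenished with palmitic acid at six moles per mole. He should budget 23 mg per gram of albumin, dispensed from ethanol either ahead of the reaction or as soon as it ends. This gives about a quarter more yield than the defatted protein alone.

These expectations may not carry across suppliers. Before buying in bulk, he should dose fresh aliquots at 0, 1, 2 and 6 equivalents with equal ethanol, read them together and repeat his dilution series on the best. He should also schedule small batches, since refrigerated, undialyzed tracer loses around half its intensity within a month or so.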